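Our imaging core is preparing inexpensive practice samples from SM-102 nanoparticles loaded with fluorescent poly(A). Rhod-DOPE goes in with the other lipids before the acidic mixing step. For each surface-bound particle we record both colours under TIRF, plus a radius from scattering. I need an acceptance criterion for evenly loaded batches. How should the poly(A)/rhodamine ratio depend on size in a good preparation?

Most people would require the ratio to rise in proportion to radius, reasoning that RNA fills the volume while phospholipid covers the surface. That rule could reject your good batches. In MC3 mRNA particles, premixed Rhod-DOPE follows volume too, leaving the ratio nearly level. Its negative charge probably carries it into the core with the protonated lipid.

The same could easily happen with SM-102 and poly(A), but that is an extrapolation, so calibrate before writing the criterion.

First, remove empty particles from the fit. Divide each fluorescence signal by the particle's average of exp(−z/d), with z the height and d the illumination's intensity decay length, and make sure the radii account for that decay as well. Next, fit log signal against log radius to get exponents a for poly(A) and b for rhodamine. The ratio should change by (r₂/r₁)^(a−b) between two sizes. If both exponents are close to 3, a level ratio is your pass condition.

Prepare one control with a dye-tagged PEG-lipid as well. That label reports area, so its ratio should roughly double when radius doubles.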